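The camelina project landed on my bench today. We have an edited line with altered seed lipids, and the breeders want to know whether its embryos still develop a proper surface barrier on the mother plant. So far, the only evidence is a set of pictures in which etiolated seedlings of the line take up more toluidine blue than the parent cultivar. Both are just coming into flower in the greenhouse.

The pictures tell me that the barrier is poor after germination, but they can't tell me when it became so. In Arabidopsis, an embryo can keep dye out and still grow into a permeable seedling, possibly because fast expansion overtaxes a weak cuticle. To answer the breeders, I have to open developing seeds and test what is inside.

The big decision is when to harvest. Arabidopsis embryos appear covered by heart stage, yet their permeability only begins to drop around mid torpedo. If camelina behaves similarly, an early harvest would turn everything blue, or make a slow line look faulty. I can't assume that the timing or recipe transfers, so the parent must establish both.

My plan is as follows.

1. I'll date flowers as they open on both lines.
2. I'll run parent embryos of successive ages through the stain, looking for a point when they fill the seed, remain moist and largely repel the dye.
3. I'll collect pods of that age from both lines together and verify that the edited embryos are equally advanced.
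4. Under the dissecting microscope, I'll free the embryos with fine forceps, reject any I nick, and load the rest into baskets so that I needn't touch them again.
5. They'll get one minute in 0.05% (w/v) toluidine blue plus 0.4% (v/v) Tween 20, followed by five generous tap-water rinses.
6. I'll photograph them beside undyed embryos of each line and note how many stain and over what area, tallying misshapen ones apart. I want large numbers, since a true defect might show in only about half.

If the parent stains heavily, I'll revisit age and handling first. If it stays pale and the edited embryos turn blue, that supports a fault in seed development. If both stay pale, the trouble probably starts later. Either answer concerns just this one hydrophilic dye.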